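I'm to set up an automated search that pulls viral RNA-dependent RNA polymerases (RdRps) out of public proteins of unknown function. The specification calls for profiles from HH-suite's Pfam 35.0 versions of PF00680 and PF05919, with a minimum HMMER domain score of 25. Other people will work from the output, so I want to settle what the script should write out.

It mustn't write out raw hits as viruses. With these inputs, proteins resembling reverse transcriptases (RTs) dominate, and the output can be inflated by a factor of about ten. I suspect the RT-like members of the two alignments are responsible, but my design needn't depend on that.

There's some manual preparation to do once. I'll compute a tree for each alignment, pick out the RdRp group by its named polymerases and the RT group by its maturases and group II intron proteins, and turn each group into a profile.

The script's central rule is then simple. Each hit gets an RdRp score and an RT score, and it moves on only if the first minus the second is above zero. A final stage will reject strong BLAST matches to RTs and anything PalmScan reads as having an RT-like core.

The documentation should say that this rule has a history of use, with its losses and its merits against a higher cutoff still unmeasured. I'll export only what passes both stages, in a file called "RdRp candidates".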